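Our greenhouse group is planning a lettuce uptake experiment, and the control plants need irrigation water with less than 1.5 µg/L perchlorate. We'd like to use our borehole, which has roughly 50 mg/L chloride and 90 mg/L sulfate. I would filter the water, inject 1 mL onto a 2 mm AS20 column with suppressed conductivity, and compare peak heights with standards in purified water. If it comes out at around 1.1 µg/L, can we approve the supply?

Approving it on that number could give your controls more perchlorate than you allow. In untreated drinking water, a 1 mL injection can lose about half its peak height near 1 µg/L through the effect of the matrix. That could happen in your irrigation water too, but findings differ from lab to lab, so measure it there.

Use peak area, which can be less affected. Inject the borehole water, a portion with 1.5 µg/L added, and a purified-water standard at 1.5 µg/L, each three times. Subtract the plain water's mean area from the spiked mean, divide by the standard's mean and multiply by 100.

A result of 85–115% means that no correction is needed. If it is lower, first try 500 µL, allowing for quantification down to only about 1.5 µg/L. Next try a barium/silver/hydrogen cartridge, treating a blank and a standard alike. Repeat the spike after each change.

Approve the borehole once it reads under 1.5 µg/L with a method that is calibrated, and recovers acceptably, at that level.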